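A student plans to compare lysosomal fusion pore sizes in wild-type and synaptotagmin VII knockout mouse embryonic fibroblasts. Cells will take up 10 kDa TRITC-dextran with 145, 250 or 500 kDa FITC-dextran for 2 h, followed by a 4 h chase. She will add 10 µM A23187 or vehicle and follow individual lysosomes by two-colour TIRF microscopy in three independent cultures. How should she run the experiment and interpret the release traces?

The dextrans act as gauges, with rough hydrodynamic diameters of 5 nm for the small probe and 17, 22 and 30 nm for the larger ones. Their labels also add charge and hydrophobicity, so dye chemistry could conceivably affect escape. However, ordinary conjugates carry only about one dye per hundred or more sugars. To mimic sieving, these would have to hold a very hydrophilic polymer in an open lysosome for seconds, which is unlikely. Both genotypes also receive the same probes, and all three large dextrans share a dye.

The labels do respond differently to pH. Fluorescein is dim in acidic lysosomes and brightens when a pore lets protons out, whereas TRITC changes little. A green flash therefore marks opening, and green loss should be measured from that peak, since comparison with the prefusion level would overstate retention. Illumination also bleaches fluorescein, but at low power this is much slower than release.

A23187 exchanges calcium for protons and can brighten unfused lysosomes, as can movement towards the coverslip. Neither produces abrupt red loss with a spreading cloud, so that signature identifies fusion. The chase clears dextran from early endosomes, and the vehicle covers solvent and addition effects.

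The experiment can proceed as planned, with one large dextran per dish, at 37 °C in calcium-containing, serum-free buffer. Both channels should be recorded simultaneously at roughly ten frames per second or faster, starting before ionophore addition, with single-label cells to measure bleed-through and bleaching. Among double-labelled lysosomes, red loss with a persistent green spot indicates a pore that passed the small probe but was too narrow or brief for the large one. Loss of both with lateral spread indicates expansion beyond the larger probe's approximate size. If synaptotagmin VII restrains expansion, knockouts will release the larger dextrans faster and in a greater fraction of fusion events.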